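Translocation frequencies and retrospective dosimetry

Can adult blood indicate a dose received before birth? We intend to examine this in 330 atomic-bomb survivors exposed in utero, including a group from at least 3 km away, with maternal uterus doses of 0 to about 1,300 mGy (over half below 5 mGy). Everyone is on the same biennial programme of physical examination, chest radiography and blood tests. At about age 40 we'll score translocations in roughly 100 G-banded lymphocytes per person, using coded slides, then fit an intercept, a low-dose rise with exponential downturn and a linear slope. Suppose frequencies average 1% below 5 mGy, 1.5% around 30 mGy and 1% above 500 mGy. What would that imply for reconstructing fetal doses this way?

Retrospective dosimetry needs a lasting signal that rises with dose, so that each frequency points to one exposure. Here, people given more than 500 mGy have the same 1% as those given almost nothing. The rise near 30 mGy, even if the fit supports it, cannot serve as a calibration, because the curve comes back down. It also amounts to half an extra translocation per 100 cells, which is less than one person's counting error.

The chest radiographs add only small doses, shared across the groups, so they could not erase a high-dose response. An acute adult exposure above 500 mGy would typically leave an excess of a few percentage points or more, readily seen in pooled counts. Its absence would suggest that damaged fetal precursors contribute few descendants to adult blood, although these counts would not establish why.

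Translocations in adult lymphocytes would therefore be unusable for reconstructing fetal dose, and a background frequency at age 40 would not rule out substantial exposure before birth.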